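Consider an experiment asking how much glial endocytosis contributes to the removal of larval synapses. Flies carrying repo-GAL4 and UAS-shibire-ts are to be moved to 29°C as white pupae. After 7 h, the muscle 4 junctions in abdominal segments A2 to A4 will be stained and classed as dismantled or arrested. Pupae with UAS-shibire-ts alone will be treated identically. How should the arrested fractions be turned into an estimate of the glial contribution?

Start with what produces each fraction. Let U be arrest in UAS-only animals, which reflects the background, the heat and the undriven transgene. Let S be arrest in experimental animals, which also reflects carrying the driver and expressing shibire. The obvious estimate, S − U, thus combines two changes.

To separate them, introduce D, the arrest in animals carrying only the driver:

S − U = (S − D) + (D − U).

The obvious estimate works only if the last term is near zero. Here it is large. Heterozygous repo-GAL4 gives a D of one half or more, while U is close to normal. Most of S − U can therefore be arrest that needs no shibire. The quantity to credit to shibire is S − D.

It follows that D must be measured in the first round. Cross driver to UAS-shibire, driver to the background strain, and UAS-shibire to that same strain. Raise them side by side at 18°C, transfer white pupae to 29°C, and score several of each blind at 7 h.

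Inspect D and U first. If they are similarly small, continue with the driver. If both are large, revisit staging and scoring. If D clearly exceeds U, you have detected the baseline, though its cause remains unknown.

Next, because S cannot exceed 1, S − D cannot exceed 1 − D. Complete arrest is thus compatible with a glial contribution but conceals its size. When 1 − D is small, score a series of ages through head eversion, noting that landmark and gas bubble formation. Should D and U converge at matched stages, compare all three genotypes by stage. Otherwise, backcrossing or changing the glial driver is worth attempting, but both are unproven and require a new measurement of D.

Report U, D and S, and base the conclusion on S − D.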